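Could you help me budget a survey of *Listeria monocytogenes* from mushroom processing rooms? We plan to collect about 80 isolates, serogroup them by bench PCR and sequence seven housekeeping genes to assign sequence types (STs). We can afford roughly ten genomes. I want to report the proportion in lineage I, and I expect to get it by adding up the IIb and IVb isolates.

Keep the IIb part of that sum provisional. The marker ORF2819 occurs beyond lineage I: ST1512 carries it and types as IIb from its genome, although it is lineage III. Your PCR targets that marker too, so I suspect it could mislead you with mushroom isolates as well.

My first try would use the seven genes you are already paying for.

1. Download those sequences for ST1512 and for references from all four lineages. Concatenate them in a consistent order, align them and build a tree.
2. See whether ST1512 joins lineage III. If so, add one isolate from each of your IIb STs.
3. If that control fails or placements are poorly supported, sequence representative genomes. Assign them with a neighbor-joining tree of core-genome allele differences, using the same references.
4. Should ten genomes be too few, my opening bet would be on novel IIb STs or those at least two loci away from every known ST, though novelty itself settles nothing.

Count the IIb isolates according to their branches, and report the unresolved ones separately from your lineage I proportion.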